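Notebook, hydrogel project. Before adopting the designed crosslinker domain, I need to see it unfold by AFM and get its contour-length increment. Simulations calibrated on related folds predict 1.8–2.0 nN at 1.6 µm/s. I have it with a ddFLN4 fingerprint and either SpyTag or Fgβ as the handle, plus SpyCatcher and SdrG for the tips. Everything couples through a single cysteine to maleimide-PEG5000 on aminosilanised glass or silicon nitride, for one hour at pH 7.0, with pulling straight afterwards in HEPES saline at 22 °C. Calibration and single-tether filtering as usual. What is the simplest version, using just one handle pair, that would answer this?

The handle has to survive about 2 nN often enough for the domain to unfold first. SpyTag with SpyCatcher looks attractive because the link is covalent, but that also means each successful pickup ends by breaking something permanently. The tip's few accessible SpyCatchers get used up or torn off, so I would collect very few curves per cantilever. Nor would the tether be indefinitely strong, since its silane and maleimide connections also become vulnerable in the low nanonewton range.

SdrG with Fgβ is noncovalent, yet in its native loading geometry it typically holds to slightly above 2 nN at this sort of speed, then releases and can bind again. That requires SdrG anchored at its C-terminus and Fgβ at the free N-terminus of my construct. Its rupture distribution will overlap the predicted unfolding range, so some tethers will detach too early. This would bias a measured unfolding-force distribution downwards, but I only need to see the event and measure its contour-length increment. That length is set by the residues released, and thousands of reusable pulls should supply enough examples.

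Could the fresh surface chemistry be the real ceiling? Thiol-maleimide adducts can undergo exchange, and siloxane anchors can fail under load, but there is no competing thiol in HEPES saline and each ramp spends only milliseconds near peak force. Coupling at pH 7.0 favours cysteine over amines, preserving the pulling geometry. I expect occasional lost tethers, with no reason to add a stabilising treatment.

PEG changes conformation under tension and can distort a simple worm-like-chain fit, but that transition is largely complete far below 2 nN, and the usual high-force elasticity treatment covers backbone stretching. The ddFLN4 fingerprint unfolds much earlier, so its steps cannot easily be confused with mine.

I'll use Fgβ on the construct and SdrG on the tip, pulling at 1.6 µm/s with the coupling unchanged. I am fairly confident that will deliver the increment, provided the predicted force is roughly right.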